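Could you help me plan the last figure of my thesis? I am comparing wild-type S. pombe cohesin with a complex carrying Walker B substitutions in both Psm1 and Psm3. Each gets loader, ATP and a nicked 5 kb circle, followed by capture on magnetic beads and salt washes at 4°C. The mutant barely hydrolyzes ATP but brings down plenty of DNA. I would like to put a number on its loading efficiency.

Add a warm incubation before you quantify. Your mutant can stall with the loader in an intermediate that already surrounds DNA, mimicking finished loading in both cold washes and linearization controls.

Split the washed beads for each protein into nucleotide-free buffer containing 500–750 mM NaCl. Hold half at 32°C for a full hour and half on ice, then wash and elute. Warming strips the intermediate, whereas rings loaded through hydrolysis keep their DNA. Double the warmed recovery, divide by input, and compare with no-nucleotide background. Plot that as loading, and label the cold value total entrapment.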